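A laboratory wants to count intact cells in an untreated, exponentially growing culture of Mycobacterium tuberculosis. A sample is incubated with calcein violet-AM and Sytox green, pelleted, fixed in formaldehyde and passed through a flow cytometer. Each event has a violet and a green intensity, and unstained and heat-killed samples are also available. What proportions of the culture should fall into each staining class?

The answer follows from how each signal arises.

1. Esterases convert calcein violet-AM into a trapped fluorescent product. The dye crosses the waxy envelope well, so nearly every growing cell turns violet.
2. Sytox stains DNA strongly when membranes are damaged, which is rare during exponential growth.
3. Pelleting removes most free dye, and both signals survive formaldehyde. The fixed sample therefore preserves the earlier staining pattern.
4. Intact cells still acquire faint green background. A threshold taken from unstained cells can consequently cut through the healthy population.

It follows that only the live gate's calcein threshold should come from unstained cells. Draw its Sytox boundary around the entire live cluster in the dual-stained, untreated sample, and locate the dead gate with dual-stained, heat-killed cells.

Expect **about 90–95% calcein-only and 0–5% Sytox-only**. Discounting this to 60–70% for loading and fixation subtracts losses that do not occur. That lower range fits ageing cultures, whose cells become double-positive. These expectations rest on strain H37Rv in one laboratory, so check other strains with known live/killed mixtures.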